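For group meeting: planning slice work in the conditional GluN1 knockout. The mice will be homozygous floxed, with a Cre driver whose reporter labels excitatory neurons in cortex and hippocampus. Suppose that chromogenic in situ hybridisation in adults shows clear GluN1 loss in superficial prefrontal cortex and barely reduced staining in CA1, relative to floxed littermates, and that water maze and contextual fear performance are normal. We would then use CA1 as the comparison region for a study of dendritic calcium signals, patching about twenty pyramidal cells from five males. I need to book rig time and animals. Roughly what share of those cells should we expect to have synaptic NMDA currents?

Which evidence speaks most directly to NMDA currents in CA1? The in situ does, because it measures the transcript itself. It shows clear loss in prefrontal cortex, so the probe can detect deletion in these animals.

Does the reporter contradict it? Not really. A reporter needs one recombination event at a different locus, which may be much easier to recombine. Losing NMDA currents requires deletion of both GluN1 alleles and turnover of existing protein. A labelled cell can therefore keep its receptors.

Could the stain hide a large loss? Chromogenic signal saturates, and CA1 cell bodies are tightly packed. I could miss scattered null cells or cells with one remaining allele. How many null cells could I miss? Losing nearly all should leave a pale layer, but short of that the stain sets no useful limit. Normal behaviour sets none either, since the remaining cells may carry the tasks.

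Reasoning stops there, and the size of the problem is known only from recordings in such mice. Where Cre has been active, about half of CA1 pyramidal cells can lack NMDA currents entirely while staining and memory look nearly normal. That evidence is thin, so it shows what can be hidden without fixing the share in this line. Masking by packed neighbours is the likely explanation, but is unproven.

So what would I book for? I would allow for only about ten of the twenty cells having NMDA currents, and would not assume CA1 is an intact comparison.

How would I find the real share? I would first score individual cells from several mice at the study age, alongside floxed littermates, where essentially all should respond. I would record spontaneous currents near −77 mV in magnesium-free solution with 15 µM glycine and GABA blockers, then add 20 µM NBQX. Surviving slow events that 50 µM D-AP5 abolishes mark a positive cell. Clear fast events that vanish completely mark a null. Until that count is in, I would book for about forty cells.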